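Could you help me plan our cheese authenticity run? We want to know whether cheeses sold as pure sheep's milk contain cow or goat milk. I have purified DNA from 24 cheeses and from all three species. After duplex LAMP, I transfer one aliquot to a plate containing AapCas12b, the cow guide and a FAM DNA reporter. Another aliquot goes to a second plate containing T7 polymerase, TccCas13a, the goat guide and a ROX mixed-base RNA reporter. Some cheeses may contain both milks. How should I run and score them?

The natural first move is to score FAM as cow and ROX as goat, each against its own controls, and that is right for your setup.

That reading can fail when both detection enzymes occupy one reaction. Activated AapCas12b can cut mixed-base RNA reporters, while sparing poly(U), so cow DNA could then produce an apparent goat signal. Your RNA reporter is on a plate with no Cas12b, which rules this out. Keep your reagents and proceed as follows.

1. Amplify the cheese extracts alongside a water blank, an extraction blank and DNA from each species. Include sheep DNA spiked with cow and goat DNA at the lowest level you need to detect.

2. Load duplicate aliquots onto each detection plate. Use fresh filter tips, and open amplified material well away from the setup bench.

3. Incubate each plate under its established conditions, and use a reading time chosen before you see the results.

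4. Subtract each plate's water blank from its other readings. Set a cutoff for each assay from replicate sheep-only reactions, for example their mean plus three standard deviations.

5. Accept the run if the blanks stay flat, the cow and goat references are positive only in their own assays, and the spiked sample passes both cutoffs.

6. Report cow, goat, both or neither as detected. Repeat any cheese whose duplicates disagree. Before clearing a negative cheese, spike a portion of its extract to confirm that it supports amplification.

A cheese that is positive on both plates in a valid run can be reported as containing DNA from both species.

If you later merge detection into one well, check cow DNA alone for a ROX signal first, because experience with that format varies between laboratories. Your present run needs no such redesign.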